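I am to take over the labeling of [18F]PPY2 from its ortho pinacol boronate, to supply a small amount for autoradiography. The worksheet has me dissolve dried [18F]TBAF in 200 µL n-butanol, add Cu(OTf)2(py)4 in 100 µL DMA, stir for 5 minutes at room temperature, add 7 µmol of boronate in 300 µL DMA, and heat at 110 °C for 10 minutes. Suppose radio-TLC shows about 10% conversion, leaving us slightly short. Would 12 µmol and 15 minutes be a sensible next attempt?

Before I spend precursor, I want to be sure there is no cheaper fix. With the para precursor of [18F]PPY1 in these solvents, there is one whenever the reagents all go in together. Giving the copper and fluoride 5 minutes on their own roughly doubles that substrate's conversion at 7 µmol and outdoes a move to 12 µmol.

Reading the worksheet again, I see that those 5 minutes are already there, ahead of the boronate. The solvent is right too, since 200 µL n-butanol to 400 µL DMA is 1:2. About 10% is simply what the ortho isomer gives even with that treatment. The low figure doesn't show that the stir is useless here, so it stays.

That leaves loading and heating time as reasonable things to raise. I should expect only a few percentage points, but on a base of 10%, that could cover a slight shortfall.

I will use 12 µmol of boronate with equimolar copper, keep the volumes, and heat for 15 minutes.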